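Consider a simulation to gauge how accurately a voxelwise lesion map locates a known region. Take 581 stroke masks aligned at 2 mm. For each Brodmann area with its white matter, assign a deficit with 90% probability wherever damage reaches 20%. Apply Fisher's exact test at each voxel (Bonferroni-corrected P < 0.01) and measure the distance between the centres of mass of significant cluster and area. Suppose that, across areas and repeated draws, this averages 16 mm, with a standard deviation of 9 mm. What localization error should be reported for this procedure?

The critical region is known by construction, so each distance measures directly how far the map's centre falls from the correct one. Could the 16 mm merely reflect the grid or the random assignment of deficits? Discretization on a 2 mm grid contributes around a millimetre at most to a centre of mass, far too little to explain it. Chance assignment adds modest variation between draws, but only one in ten qualifying lesions is spared a deficit, and the figure averages over many repetitions.

Displacement is expected because strokes follow vascular territories. Voxels that are habitually damaged along with the critical area also become associated with the deficit and pull the cluster towards them. Bonferroni correction does not remove these associations, because they are real. That pull is part of the error the simulation was built to measure.

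The localization error to report is a mean centre-of-mass displacement of 16 mm, with a standard deviation of 9 mm, for this procedure on these 581 masks under the stated deficit model.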